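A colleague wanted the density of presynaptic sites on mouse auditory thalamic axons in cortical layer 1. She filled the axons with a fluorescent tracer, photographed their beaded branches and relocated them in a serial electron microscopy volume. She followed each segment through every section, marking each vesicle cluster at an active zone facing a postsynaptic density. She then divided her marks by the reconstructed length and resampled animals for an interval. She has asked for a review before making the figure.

The calculation is appropriate, and she can make the figure.

Counts on filled axons become doubtful when swellings stand in for synapses. Some swellings have no synapse, and some synapses sit where the axon stays thin. In that case, count over length must be multiplied by the fraction of swellings that are synaptic and divided by the fraction of sites detected optically. Labs disagree about those fractions, so anyone counting swellings should check them in their own material.

Her marks, however, came from synaptic structures seen by electron microscopy along the whole of each segment. The fluorescence served only to identify the axons. A bead containing nothing but a mitochondrion received no mark, while a synapse on a thin stretch received one. Neither error entered her count, and applying an optical correction would distort it.

She should keep the number of sites divided by reconstructed length, with the interval she has already calculated. The legend should give her synapse criteria and name the pathway and layer.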